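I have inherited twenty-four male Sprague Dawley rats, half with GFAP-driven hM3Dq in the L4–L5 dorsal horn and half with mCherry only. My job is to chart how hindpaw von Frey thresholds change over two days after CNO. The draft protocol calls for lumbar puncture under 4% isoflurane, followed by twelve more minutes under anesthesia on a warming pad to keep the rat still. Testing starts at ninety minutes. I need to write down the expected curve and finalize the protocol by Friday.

What will these rats be feeling when the CNO reaches their astrocytes? They will have almost no touch or movement input. That Aβ input appears to determine whether activation strengthens or weakens nociceptive synapses, and waking up before testing comes too late.

For the draft as written, my expected curve is therefore flat, near baseline on both days. I won't predict analgesia, since synaptic depression need not raise thresholds. I am extrapolating from systemic dosing, because the intrathecal route is untested.

To give hypersensitivity a fair chance, I'll habituate the rats, inject 3 mg/kg CNO intraperitoneally while they are awake, and let them walk at once. I'll handle them all alike and record 15 minutes of activity. Tests will be at 1.5, 4.5, 24 and 48 hours, and the effect will be the mean hM3Dq change from baseline minus the mean mCherry change. That curve should dip early and recover by about 48 hours.

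If spinal delivery is essential, I'll implant catheters days ahead and pilot awake infusion against awake intraperitoneal dosing.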